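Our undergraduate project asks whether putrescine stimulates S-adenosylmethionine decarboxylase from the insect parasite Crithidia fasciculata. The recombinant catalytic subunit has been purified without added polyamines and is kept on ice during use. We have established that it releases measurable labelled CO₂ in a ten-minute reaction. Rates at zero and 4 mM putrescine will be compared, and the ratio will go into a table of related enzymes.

An immediate assay could wrongly list this enzyme as weakly responsive. Its Trypanosoma brucei counterpart reportedly reaches full activation after about two hours at 37°C, despite millimolar putrescine. We do not know whether Crithidia shares that delay. Both arms will therefore sit at assay temperature for 0, 30, 60, 120 and 180 minutes before substrate starts the reaction. We will tabulate the blank-corrected ratio where the stimulated rate plateaus and basal activity remains unchanged. The wait will be omitted if activation is immediate and shortened if basal activity declines.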